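Someone mapping brain blood flow by MRI would naturally assume that magnetically tagged blood water gives no signal from the fluid surrounding the brain. Yet some enters that fluid. A model with no place for it books the signal to adjacent grey matter, overstating flow.

Someone studying liquid-like protein condensates might similarly allow only one way for stress to relax. Where a second, quicker way matters, the single estimated time can follow it, making the network seem to reorganise much too fast. Both models force an omitted contribution into the answer.

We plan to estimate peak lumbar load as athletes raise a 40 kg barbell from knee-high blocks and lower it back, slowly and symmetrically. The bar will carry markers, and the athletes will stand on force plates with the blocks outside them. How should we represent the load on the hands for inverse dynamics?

Two supports share one load, and ignoring either charges its portion to the other.

| Case | Imposed | Omitted | Distorted |
|---|---|---|---|
| MRI | Silent fluid | Fluid signal | Blood flow |
| Condensate | One process | Faster process | Relaxation time |
| Barbell, modelled from mass | Hands bear everything | Support from blocks | Lumbar load |

With boxes, mass-based hand forces are unreliable in the first and last quarters of handling, where spinal peaks can be up to about 25% high and shifted towards pickup or placement. Even there, labs differ. For barbells this is only a suspicion, but it could make the exercise look unduly severe.

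To settle it:

- Measure hand forces with an instrumented bar, and compare early and late peaks with the mass-based ones.
- Otherwise, inspect the vertical pelvis residual, the force added to balance the model. Its maximum should be under 5% of peak net external force.
- Distrust peaks wherever that residual spikes, even if its average passes.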